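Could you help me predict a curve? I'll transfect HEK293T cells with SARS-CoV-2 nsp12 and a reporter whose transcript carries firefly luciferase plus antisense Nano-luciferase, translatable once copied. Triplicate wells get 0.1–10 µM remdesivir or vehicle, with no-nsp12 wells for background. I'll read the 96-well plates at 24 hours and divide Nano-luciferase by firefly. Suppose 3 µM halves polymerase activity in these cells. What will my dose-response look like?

Both luciferases derive from one transcript, so firefly controls for transfection, cell number and general expression. Remdesivir toxicity would have to affect the two signals unequally to bend your curve. At 10 µM or less for 24 hours, host effects should be modest and largely cancel in the ratio.

Subtract the no-nsp12 ratio and set vehicle to 100%. Assuming a Hill slope near one, expect roughly 97% activity at 0.1 µM, 90% at 0.3 µM, 75% at 1 µM, 50% at 3 µM and 25% at 10 µM, with firefly staying fairly flat. On a logarithmic dose axis, you will see a descending sigmoid centred near 3 µM that is still falling at your highest dose.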